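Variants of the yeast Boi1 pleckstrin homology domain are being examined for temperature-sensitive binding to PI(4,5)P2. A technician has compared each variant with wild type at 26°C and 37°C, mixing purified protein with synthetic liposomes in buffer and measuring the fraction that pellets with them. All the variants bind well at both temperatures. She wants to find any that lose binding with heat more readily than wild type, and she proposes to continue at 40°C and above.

Question 1. When can raising the temperature conceal a defect, and does that apply here?

It can happen when living cells respond to heat in a way that offsets the mutation. Certain yeast strains that depend on full-length mutant Boi1 fail at 35°C and grow again at 37°C, possibly because they accumulate more PI(4,5)P2. Her tubes, however, hold purified protein and synthetic liposomes. They contain no lipid kinase or cellular heat response, so the amount of PI(4,5)P2 is whatever she put in. She has no such reason to search below 37°C for hidden failures, and going hotter is the sensible next step.

Question 2. How should she carry out the measurement?

She should run an ordinary ascending series.

1. Prepare one batch of liposomes, and use the same protein concentration, lipid concentration and buffer throughout. The buffer's pH should change little with temperature.
2. Incubate each variant and wild type for the same time at 26°C, 37°C, 40°C, 43°C and 46°C, extending the range if all still bind.
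3. Pellet the liposomes, keeping the samples as close to the assay temperature as the equipment permits.
4. Include a tube without liposomes for every protein and temperature, since aggregated protein also pellets and could be mistaken for bound protein.
5. Calculate the pelleted fraction as pellet divided by the sum of pellet and supernatant, and subtract the value from the tube without liposomes.
6. Repeat the series, normalize each protein to its own 26°C value, and estimate the temperature at which binding falls by half.

Question 3. How should she interpret the curves?

She can read them in the usual way. A variant that reproducibly loses binding at a lower temperature than wild type is more heat-sensitive in this assay. Heavy pelleting without liposomes points to aggregation as the reason. The conclusion concerns the purified domain, and growth of cells carrying the variant is a separate question.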